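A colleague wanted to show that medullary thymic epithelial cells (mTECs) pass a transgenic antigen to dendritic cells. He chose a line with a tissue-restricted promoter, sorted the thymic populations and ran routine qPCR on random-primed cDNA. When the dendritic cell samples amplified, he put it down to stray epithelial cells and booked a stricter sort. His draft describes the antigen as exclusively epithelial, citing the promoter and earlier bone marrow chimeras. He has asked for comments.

The draft's claim is not yet supported, and another sort may leave the signal unchanged. Chimeras identify the compartment responsible for tolerance without revealing every cell that contains RNA. The promoter is no guarantee either. Ordinary qPCR confines Ova to mature mTECs in RIP-OVAhi thymus, yet finds it in dendritic cells and other antigen-presenting subsets in RIP-mOVA.

Most importantly, his assay cannot tell message from antisense RNA. Random primers copy both, and both yield the same amplicon, so an entire population could appear positive without encoding any antigen. Pure sorts, DNase and clean no-RT wells do not exclude this. Oligo-dT will not help if both strands are polyadenylated.

I recommend the following work.

1. Measure every relevant population in this line, including plasmacytoid dendritic cells, beside matching nontransgenic cells.
2. Test the carryover explanation. For the transgene and an epithelial marker, subtract the reference gene Ct, then subtract the corresponding mature mTEC ΔCt, and calculate 2^(−ΔΔCt). A transgene value far above the marker value argues against stray epithelium.
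3. Separate the strands using reserved RNA. Prime one reverse transcription with the reverse primer to copy sense RNA and another with the forward primer to copy antisense RNA. Run a third with enzyme but no primer, and move to tagged primers if it gives substantial signal.
4. Read copy numbers from standard curves and subtract background. Report sense copies (S) and S/(S+A), where A is antisense copies.
5. Check tissue sections by in situ hybridization for sense RNA alongside cell markers.

He should validate the strand assay on known transcripts, and stay open to true dendritic cell expression, since antisense RNA is only a candidate explanation in his line.

He can claim transfer if dendritic cells without sense transcript stimulate specific T cells with no peptide added. Until then, the draft should say that their antigen could be either made or acquired.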